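A mycologist would naturally assume that a Malassezia yeast which stays pale on tryptophan is poor at turning it into pigment. Yet a strain that looks feeble on plain Tween 80 agar can brown well on a fuller medium, possibly because the plain agar has no added sulfur.

A fermentation engineer can misjudge Corynebacterium just as easily. Delete its lactate dehydrogenase, limit oxygen, omit urea, and it grows badly enough to be discarded. Put urea back and growth recovers, perhaps thanks to extra nitrogen or carbon dioxide. Both organisms get blamed for the limits of a trimmed recipe.

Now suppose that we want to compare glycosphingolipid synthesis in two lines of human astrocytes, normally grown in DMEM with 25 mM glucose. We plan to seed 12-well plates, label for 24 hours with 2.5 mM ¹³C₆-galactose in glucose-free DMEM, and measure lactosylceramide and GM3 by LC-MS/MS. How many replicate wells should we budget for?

That depends on the signal, and notice that we too have trimmed a recipe while asking cells to manufacture something. Supplying the ingredient you are following doesn't supply everything needed to use it. Galactose is our tryptophan, and glucose may be our urea. If so, both lines will look sluggish, and we will spend our replicates near the detection limit.

Of course, our omission has a purpose, which is to avoid diluting the tracer. But in fibroblasts, both low-glucose and glucose-free media reportedly give much less labeling, probably because synthesis lacks fuel and building material. The evidence is qualitative, and for astrocytes it is only a suspicion.

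So make 25 mM glucose your default, and run a 24-hour pilot at 0, 5 and 25 mM with the tracer fixed. Compare labeled amount per milligram of protein as well as labeled fraction. Record M+12 alongside M+6, since over 70% of these labeled lipids carry two heavy hexoses in fibroblasts, even in high glucose. Then calculate your replicates from the scatter in the medium that labels best.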